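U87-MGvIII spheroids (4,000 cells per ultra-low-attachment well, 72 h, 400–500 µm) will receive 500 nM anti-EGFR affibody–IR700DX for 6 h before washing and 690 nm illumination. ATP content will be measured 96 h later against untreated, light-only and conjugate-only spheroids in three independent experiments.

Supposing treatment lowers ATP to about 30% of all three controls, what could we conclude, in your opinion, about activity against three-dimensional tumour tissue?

Let's follow a spheroid through the protocol and ask what else could lower its ATP. The low-attachment coating keeps it loose, so washing could remove cells or the whole spheroid. But washing precedes illumination, and the conjugate-only group gets the same handling. That group also covers receptor blockade and dark toxicity, while the light-only group covers warming and time outside the incubator. Since all three controls agree, none of these explains a 70% drop.

Then we reach the assay reagent, which has to lyse a compact ball of cells. Incomplete extraction would mostly affect the larger, intact controls, so it would tend to understate the effect, and a reagent suited to spheroids with thorough shaking keeps this small. Could retained dye dim the signal? IR700DX absorbs mainly far to the red of luciferase's emission peak, little remains after washing, and conjugate-only spheroids carry it too. We can dismiss that.

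Now we consider what the remaining 30% represents. Red light crosses half a millimetre easily, and a small affibody has a reasonable chance of penetrating in six hours, although receptor binding and lower central oxygen may favour damage at the rim. Controls also keep growing for 96 hours, and a diameter increase of about half would roughly triple their volume. The same endpoint could therefore come from killing followed by regrowth, or from prolonged growth suppression. That limits what we say about mechanism, but either is real activity.

We can conclude that the conjugate has substantial, light-dependent activity in this three-dimensional tumour model, leaving about 70% less ATP, a reasonable proxy for viable mass, than controls at four days. That supports testing in tumours, where delivery and receptor expression are less uniform. To claim that 70% of the original cells died, or that the core was killed, we would need baseline ATP and stained sections.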